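A marker earns its reputation in the places where people have checked it. Elsewhere, it may pick out cells they never considered.

Fly geneticists identify mutant cells by a glow that appears when recombination removes a repressor gene. In the developing wing, this works well. But central brain stem cells can silence the intact repressor, probably epigenetically, and glow without being mutant. Their normal behavior then gets attributed to the mutants.

Whatever shares the label, you see, lends its properties to the population you meant to study. Now try a different brain.

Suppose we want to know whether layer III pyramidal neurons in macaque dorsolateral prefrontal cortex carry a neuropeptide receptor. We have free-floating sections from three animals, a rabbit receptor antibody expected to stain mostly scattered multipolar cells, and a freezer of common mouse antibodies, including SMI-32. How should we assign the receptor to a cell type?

The tempting choice is to let SMI-32, the customary pyramidal marker, decide alone. That would be our glow, and anything else it stained would pass as pyramidal. Our counterparts to the nonmutant fly cells are some large multipolar neurons, probably interneurons, whose dendrites also stain. No silencing is implied here, and the error runs differently: the fly impostors dilute a real effect, whereas ours could supply every double-labeled cell and create a finding from nothing.

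So overlap alone won't justify even "putatively pyramidal." Collect confocal stacks and follow each double-labeled dendrite home. Demand a pyramidal soma with one dominant dendrite heading for the pia, and score several comparable radiating dendrites as multipolar. Next, pair the same receptor antibody, under the same protocol, with an independent principal-cell marker such as CaMKIIα or neurogranin. Write "pyramidal" only when both tests support it.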